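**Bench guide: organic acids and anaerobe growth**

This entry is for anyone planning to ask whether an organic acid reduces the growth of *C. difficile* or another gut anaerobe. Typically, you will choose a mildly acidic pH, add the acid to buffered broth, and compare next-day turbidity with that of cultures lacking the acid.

Every acid reading comes from cells exposed to acid and buffer at once. At pH 5.6–6.1, *C. difficile* DSM 12056 grows normally with 100 mM phosphate or about 100 mM succinate, but poorly with both. Other systems need their own check.

1. Grow acid and acid-free cultures at 0, 10, 50 and 100 mM buffer, comparing within levels, because buffer-only controls miss interactions.
2. Record initial and final pH, because drift can make weakly buffered tubes deceptive.
3. Repeat the pair with NaCl replacing buffer at equal ionic strength, to see whether ordinary salt acts similarly.
4. If the acid's effect shifts, rule out pH, then try the weakest buffer holding it within about 0.2–0.3 units.

Is weaker buffer a guaranteed fix? It is not, as 10–50 mM has yet to be proven adequate. Confirm that pH holds and the shift ends. If it continues in both that buffer and matched NaCl, lower total salt. If it continues only in buffer, change buffers. If your original buffer allowed normal growth and caused no shift, keep it.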